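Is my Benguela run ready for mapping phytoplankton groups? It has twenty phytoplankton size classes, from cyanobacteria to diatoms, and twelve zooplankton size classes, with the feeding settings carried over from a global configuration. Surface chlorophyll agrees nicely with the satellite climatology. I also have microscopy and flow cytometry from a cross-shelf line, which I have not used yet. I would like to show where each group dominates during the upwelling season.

Very different communities can produce the same chlorophyll. If your grazers all share one low-prey refuge, tiny cells may dominate and diatoms come last, even inshore, probably because the best nutrient competitors are overprotected.

Before mapping, give each grazer a threshold T = 0.012·V^0.27 mmol C/m³, with its volume V in µm³. Let it feed only on preference-weighted total prey above T. Small grazers can then crop small cells while diatoms accumulate. Support comes from just one regional model, so compare both versions against group biomass along your line.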